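A hasty reader, seeing equal fluorescence in treated and untreated fly cells fed labelled dextran, would say that Latrunculin A leaves uptake alone. In fact it slows both uptake and release, so treated cells catch up during long labelling. Any accumulated amount can conceal one flow behind another.

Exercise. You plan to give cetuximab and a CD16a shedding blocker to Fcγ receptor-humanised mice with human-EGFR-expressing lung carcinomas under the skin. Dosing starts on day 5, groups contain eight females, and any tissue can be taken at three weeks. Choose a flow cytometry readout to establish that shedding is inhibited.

Solution. You must infer a rate from an amount, which is unsafe when treatment shifts other flows too. Surface CD16a, like dextran, is a balance: synthesis adds it, while cleavage and internalisation remove it. Within these tumours, an effective combination can leave NK cells and macrophages dimmer, probably through processes besides shedding, so you would wrongly report failure.

There is no labelling pulse to shorten here. Choose blood NK cells instead, where cetuximab depletes CD16a and the blocker preserves it. Gate them without using CD16, stain with a non-competing clone, and compare the percentage positive in isotype, cetuximab and combination groups. Full marks require both a loss with cetuximab and a rescue with the combination.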